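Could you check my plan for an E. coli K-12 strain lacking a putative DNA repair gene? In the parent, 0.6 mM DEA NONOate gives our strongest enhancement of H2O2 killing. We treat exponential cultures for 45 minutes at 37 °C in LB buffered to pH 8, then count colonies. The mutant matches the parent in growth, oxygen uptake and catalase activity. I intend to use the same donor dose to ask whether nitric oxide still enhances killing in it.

Keep the 0.6 mM dose. Carrying it over becomes misleading when a mutant has lost catalase. High nitric oxide doses work mainly by inhibiting that enzyme, and without that benefit their protective effect can cancel the remaining sensitization. Your mutant has normal catalase activity, so the reason for choosing a high dose still applies.

1. Split each culture into untreated, donor-only, peroxide-only and combined treatments, matching the donor solvent throughout. Run the parent alongside.
2. Use your established H2O2 concentration, reducing it only if the mutant leaves too few survivors to count.
3. After 45 minutes, dilute into buffer containing catalase and plate. Divide each count by the untreated count to obtain the surviving fraction, S.
4. Calculate I = log10[S(both) / (S(donor) × S(H2O2))] for each independent culture, and report the mean with its confidence interval.

An interval below zero shows that nitric oxide still sensitizes the mutant. A value of −1, for example, would mean tenfold fewer survivors than the separate treatments predict. You do not need a new donor titration for this question.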